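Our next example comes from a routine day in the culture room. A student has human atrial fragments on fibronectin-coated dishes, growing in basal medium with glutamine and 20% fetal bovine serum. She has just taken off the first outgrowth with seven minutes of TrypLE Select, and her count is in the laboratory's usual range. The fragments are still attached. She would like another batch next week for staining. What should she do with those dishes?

Most people would rinse them, add the same medium and put them back, and here that is right. Remember when that routine can let you down. In serum-free culture, TrypLE can leave the dish poorly adhesive, probably by removing fibronectin, so we reapply it at 10 µg/mL after each collection. But her medium contains 20% serum, which brings fresh attachment proteins with every feed. She has no reason to add a coating step. She should wash gently, feed as usual and take her second batch when the outgrowth approaches confluence.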